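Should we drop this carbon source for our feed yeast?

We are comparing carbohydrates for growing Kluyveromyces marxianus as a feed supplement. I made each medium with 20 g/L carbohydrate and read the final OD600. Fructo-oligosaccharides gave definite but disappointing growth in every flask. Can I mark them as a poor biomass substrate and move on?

Best answer: You tested only 20 g/L, which assumes that extra sugar never costs biomass. With an oligosaccharide, final density can be substantially higher at a lower dose. The limited evidence is bacterial, so your yeast needs a direct test.

Set up triplicate cultures at 2, 4, 6, 8, 10, 15 and 20 g/L, plus sugar-free controls, keeping everything else equal. Follow them for about three days and plot blank-corrected final OD against dose. Confirm the best dose in another run, and call the substrate poor only if that yield also disappoints.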